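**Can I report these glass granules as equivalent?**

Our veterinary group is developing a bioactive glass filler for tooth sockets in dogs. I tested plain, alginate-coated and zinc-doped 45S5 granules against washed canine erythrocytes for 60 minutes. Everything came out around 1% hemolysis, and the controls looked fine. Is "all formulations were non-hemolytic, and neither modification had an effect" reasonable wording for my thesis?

**Best answer**

So far you can only write "no hemolysis was detected at one hour." Your glass keeps releasing ions and can raise the pH long after that. By the next day, one formulation could still be harmless while another has destroyed a sizable share of the cells.

Set up independent triplicate tubes for 1 hour and 24 hours at 37 °C, keeping granule mass, volume and buffer fixed. Each set needs its own saline negative, water-lysed positive and granule-only blanks, because cells deteriorate and glass sheds particles overnight.

Spin twice, take A541 minus A700, and subtract the appropriate blank. Percent lysis is 100 × (sample − negative)/(positive − negative), all from the same set. Check the supernatant pH too, and repeat with fresher blood if the overnight negative lyses appreciably.

Show both times and rank the granules at 24 hours. Evidence for this delay is thin and comes from a different silicate, so your run will tell you whether it applies. Closed tubes also probably overstate what happens in a socket.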